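When a blood culture flags positive but neither the Gram stain nor a follow-up Wayson stain shows organisms, it is natural to expect any growth to resemble ordinary positives, with staphylococci in the lead. Instead, in adult BACTEC FX cultures using Plus Aerobic and Lytic Anaerobic bottles, yeasts are the largest missed group, and nearly all are Candida albicans. Most double-negative cultures grow nothing, but about one in eight yields an organism. Roughly half of those isolates are yeasts, about a third are Gram-positive cocci, and very few are coagulase-negative staphylococci.

Miss rates differ enough to outweigh prevalence. Both stains miss C. albicans at least a tenth of the time, but Staphylococcus aureus only about once in a hundred or less. The Wayson step is itself uneven, revealing most of the Gram-negative bacteria missed on Gram stain, about half of the Gram-positive cocci and only a fifth of the yeasts. Overall sensitivity is high with or without Wayson, which hides these differences.

Why C. albicans escapes both stains isn't established, although too few cells in the sampled drop is one possibility. Wayson's success with faint Gram-negative rods may come from better contrast than safranin gives, or simply from a second look at the sample.

The high miss rate does not extend to all yeasts, as C. glabrata and C. parapsilosis are rarely missed. For staphylococci and Escherichia coli, the two stains remain dependable. The fastidious Gram-negative rods Capnocytophaga, Aggregatibacter and Eikenella may be missed about as often as C. albicans, though this is less certain. Don't assume that the same proportions hold in other laboratories, in children, or with other bottles or stains. The yeast share also refers to isolates, so repeat cultures from patients with persistent candidemia could inflate it.

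To check your own laboratory, pull at least a year of flagged cultures and tally, by species, the isolates seen on the initial Gram stain, seen only on the second stain and missed by both. Count once per isolate and once per patient episode, and compare each species' share of the double misses with its share of all positives. If C. albicans is over-represented across patients, the first thing to try is acridine orange, which needs a fluorescence microscope and may detect more yeasts.

Do not let two negative smears rule out candidemia. Subculture the flagged bottle and return it to the instrument, and until you have local figures, consider C. albicans ahead of staphylococci if a double-negative adult BACTEC culture grows.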